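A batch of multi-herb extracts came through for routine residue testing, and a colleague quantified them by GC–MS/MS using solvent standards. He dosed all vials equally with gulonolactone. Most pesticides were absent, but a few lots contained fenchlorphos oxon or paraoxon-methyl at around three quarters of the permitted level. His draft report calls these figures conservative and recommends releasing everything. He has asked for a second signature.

Signing now could release lots at one and a half times the limit. Instead of being enhanced, these two oxons can lose about half their response, possibly because the protectant that helps other compounds interacts with the matrix. Support for this is narrow, so he should compare spiked, cleaned extract with equivalent solvent standards, with and without gulonolactone, subtracting native residues.

Until then, he should provisionally double only these two readings and withhold those lots. Reportable values need a verified method, such as matrix-matched calibration that recovers 70–120% of a separate spike at the limit.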